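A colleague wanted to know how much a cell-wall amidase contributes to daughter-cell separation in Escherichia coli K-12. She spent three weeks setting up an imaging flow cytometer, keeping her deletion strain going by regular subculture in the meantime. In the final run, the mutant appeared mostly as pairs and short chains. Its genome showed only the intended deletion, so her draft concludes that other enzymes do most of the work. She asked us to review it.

That conclusion needs an early comparison. Amidase mutants can lose much of their chaining and growth defect within about five passages, with no suppressor detectable by sequencing. The evidence is qualitative and from another species, so she should check her own. She should thaw several independent isolates frozen at construction, or rebuild them, and passage them and the parent as often as her working culture, at least five times. She should then compare early and late stocks together, adding gentle light microscopy to catch the longest chains. If chaining fades, she should report both states with passage numbers and judge severity from the earliest.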